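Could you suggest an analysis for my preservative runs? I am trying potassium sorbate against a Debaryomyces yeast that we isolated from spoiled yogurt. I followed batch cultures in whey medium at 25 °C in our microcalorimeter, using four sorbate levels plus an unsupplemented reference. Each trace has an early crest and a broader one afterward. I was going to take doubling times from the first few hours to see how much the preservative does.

Those doubling times would overlook your broader crest, and opposing shifts in maximal rate and nutrient affinity could leave them unchanged.

Put heat flow P on the vertical axis and its running integral H on the horizontal. Fit each crest individually with P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is its extrapolated endpoint. Then, crest by crest, compare both parameters with your reference. Lower r0 means a slower maximal rate, and higher Hf means weaker apparent affinity. The approach has had little testing, so check that shifts recur in repeat runs.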